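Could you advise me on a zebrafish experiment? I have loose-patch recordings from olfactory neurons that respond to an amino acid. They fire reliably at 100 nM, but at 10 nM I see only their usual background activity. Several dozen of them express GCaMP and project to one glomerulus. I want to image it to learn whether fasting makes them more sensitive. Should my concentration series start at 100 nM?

Start below 10 nM. Imaging sums dozens of axons per trial, so it may reveal increases that even your averaged patch recordings miss. With N axons, signal-to-noise improves up to √N-fold over one cell, although shared and optical noise reduce this. The evidence is limited and comes from flies, so test it yourself. Measure ΔF/F over the whole glomerulus, average repeats per fish, and require a concentration-dependent response above vehicle. Also collect spike dose-response curves from fed and fasted fish, since fasting could alter terminal calcium without changing receptor sensitivity.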